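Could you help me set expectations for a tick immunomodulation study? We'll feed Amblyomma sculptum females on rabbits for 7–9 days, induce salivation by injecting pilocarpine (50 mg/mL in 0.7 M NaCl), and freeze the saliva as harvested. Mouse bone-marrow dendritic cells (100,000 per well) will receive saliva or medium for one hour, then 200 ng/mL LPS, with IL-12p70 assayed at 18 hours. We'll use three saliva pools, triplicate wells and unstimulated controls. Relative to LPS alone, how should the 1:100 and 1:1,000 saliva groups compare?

I would expect saliva from well-fed Amblyomma females to contain prostaglandin E2 and other immunomodulators. PGE2 raises cyclic AMP in dendritic cells and suppresses IL-12p70 at nanomolar concentrations, and an hour's pretreatment gives it time to act. If the saliva contains roughly hundreds of nanomolar or more, 1:100 should be comfortably active, while 1:1,000 may be nearer the threshold.

I do wonder about pilocarpine carryover. The injected solution is about 200 mM, and saliva could plausibly contain millimolar amounts, leaving roughly tens to hundreds of micromolar at 1:100 and a tenth of that at 1:1,000. That could engage muscarinic receptors, but to explain the result it would have to suppress IL-12 strongly. Muscarinic stimulation is not a dependable brake on this response, whereas PGE2 is a potent one, so I think pilocarpine is unlikely to dominate. A pilocarpine-only control, matched to the measured carryover, would check its contribution.

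The injected salt worries me less. Even if saliva contained the full 0.7 M NaCl, 1:100 would add only 7 mM, too little to explain marked suppression.

I expect dose-dependent inhibition, with IL-12p70 highest for LPS alone, clearly reduced at 1:100, and intermediate at 1:1,000, where weaker pools may approach the LPS value. Unstimulated wells should be near the detection limit. The exact percentages will depend on pool potency, but I would read that pattern as most likely reflecting the tick's own molecules.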